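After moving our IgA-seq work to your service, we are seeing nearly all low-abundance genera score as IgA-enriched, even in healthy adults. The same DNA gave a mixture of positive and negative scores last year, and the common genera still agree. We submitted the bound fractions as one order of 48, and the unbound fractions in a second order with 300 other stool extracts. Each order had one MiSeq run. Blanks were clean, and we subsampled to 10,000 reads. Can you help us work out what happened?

The likeliest cause is unequal sequencing depth. Your bound fractions shared a run among 48 libraries and your unbound fractions among about 348, so the bound ones probably received around seven times as many reads. Denoising may discard more rare sequences from shallow libraries, and subsampling the finished table to 10,000 cannot restore them. Rare genera would then look enriched, while common ones barely change.

1. Calculate log2(bound reads / unbound reads) for each pair from the raw counts and plot the rare genera's scores against it. Check whether the newly enriched genera are mostly zeros in the unbound fractions.
2. Subsample both sets of quality-filtered FASTQs to the same depth before denoising, then reprocess with identical settings, learning errors separately for each run. If mixed scores return, that confirms the cause and gives you a usable analysis. Run any group comparisons with and without the raw depth ratio as a covariate, though adjustment alone cannot remove a skew shared by every pair.
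3. If the skew remains, or you already subsampled before denoising, send us both order numbers so we can compare run quality, PCR conditions and index misassignment. Fraction and run are completely confounded, so a batch effect could also look like enrichment.

The fallback is to prepare and sequence both fractions together, pooled at equal molarity. All 96 fit comfortably on one run, and a few of last year's libraries would be useful controls if their indexes are compatible. For future work, please submit paired fractions in one order and ask us to keep them together.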